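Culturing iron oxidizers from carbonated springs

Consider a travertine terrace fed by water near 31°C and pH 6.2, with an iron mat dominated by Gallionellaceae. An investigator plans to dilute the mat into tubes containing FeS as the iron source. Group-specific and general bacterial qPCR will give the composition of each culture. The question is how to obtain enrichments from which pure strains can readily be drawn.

Tube construction strongly affects the outcome. A conventional semisolid overlay yields cultures in which fewer than one bacterial 16S copy in ten belongs to Gallionellaceae. Liquid over a flat plug does better. Liquid over an FeS-free shelf does best, producing a large majority from highly diluted mat. Access to oxygen is the likely reason that the shelf outperforms the flat plug, but separation from sulfide remains possible.

To form the shelf, solidify 1–2 mL of medium containing 0.5% agarose in a 10 mL tube. With the tube inclined about 45°, cast 0.5–0.8 mL of autoclaved plug mixture (equal parts FeS suspension and medium, with 1.3% agarose) on one side. Cover with 4.0 mL of liquid. Medium modeled on the spring water enriches better in these tubes than modified Wolfe's mineral medium.

Incubate 100 µL inocula of 10^-4 to 10^-6 dilutions for 14 days near site temperature, then assay the shelf precipitates. Purify the richest culture by repeated dilution. The terrace's most abundant lineage may escape recovery, so identify each strain before using it.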